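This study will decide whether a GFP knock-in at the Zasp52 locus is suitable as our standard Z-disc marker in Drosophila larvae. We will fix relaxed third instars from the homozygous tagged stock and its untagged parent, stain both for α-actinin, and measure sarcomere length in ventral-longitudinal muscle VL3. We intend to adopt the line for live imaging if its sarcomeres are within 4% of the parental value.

**Rationale.** Sarcomere length in these muscles rises with larval size, very probably among third instars too. Unequal growth could therefore make a harmless tag fail or a disruptive one pass. Because the relationship is not seen consistently across laboratories, we will measure it here.

**Calibration.** Stocks will be age-matched, free of Tubby and pinned identically. In about 20 parental third instars of assorted sizes, we will regress VL3 sarcomere length on fibre length. The expected size contribution is that slope times the difference in mean fibre length between stocks.

**Comparison.** If this contribution is confidently negligible against the 4% margin, we will compare the stocks directly. Otherwise, we will restrict both to a shared range, provisionally 400–500 µm, and verify that the recalculated contribution is small. If size matters and the tag itself alters fibre length, we will first try fibre length as a covariate, reporting raw and adjusted estimates. That correction is unvalidated and could erase a real defect.

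**Decision.** We will adopt the line if the appropriate comparison's confidence interval lies within ±4%, but withhold approval if it passes only after covariate adjustment.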